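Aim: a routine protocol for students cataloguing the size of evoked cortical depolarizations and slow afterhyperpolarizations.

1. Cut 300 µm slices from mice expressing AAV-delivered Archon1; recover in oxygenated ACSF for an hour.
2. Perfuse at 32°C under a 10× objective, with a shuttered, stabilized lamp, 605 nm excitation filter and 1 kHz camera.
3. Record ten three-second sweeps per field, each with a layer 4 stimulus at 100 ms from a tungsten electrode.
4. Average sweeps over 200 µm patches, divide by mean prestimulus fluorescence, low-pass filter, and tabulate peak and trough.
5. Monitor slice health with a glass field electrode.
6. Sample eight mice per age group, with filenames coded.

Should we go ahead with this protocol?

The two measurements place different demands on the recording. A depolarization peaks within tens of milliseconds of the stimulus, close to its baseline. A slow afterhyperpolarization is smaller and develops over hundreds of milliseconds to seconds, so it depends on the baseline holding throughout the sweep.

Archon1 is dim under lamp illumination, but 605 nm is a workable excitation wavelength, and averaging ten sweeps over 200 µm patches reduces shot noise. It also needs no blue light, and its kinetics are fast enough for both signals. The field electrode should reveal deteriorating slices or failed stimulation.

Drift is harder to dismiss. Each time the shutter opens, fluorescence may change through bleaching of the indicator or tissue background, or through reversible photochemical settling. Archon1 is comparatively photostable, but population signals are often, as a rough estimate, below one percent, so very little drift could rival the trough. Dividing by the mean of the first 100 ms rescales the trace without removing its slope, and that window is too short for reliable extrapolation over three seconds. Because the drift repeats with every opening, averaging and low-pass filtering preserve it. The lamp could be stable and the field potential healthy while students record the bottom of a decay curve as an afterhyperpolarization. Differences in expression or autofluorescence could then resemble an age effect.

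Stimulation also changes light scattering over seconds. That could contaminate the same window, particularly with a dim indicator, and would be absent from unstimulated sweeps.

I would proceed with two additions. Interleave stimulus-free sweeps with identical shutter timing, and subtract their normalized average from each patch before measuring. Also, before routine use, stimulate slices lacking Archon1 to check that intrinsic optical changes are small relative to the corrected trough. I am fairly confident that uncorrected troughs risk being misleading, while the early peaks are much safer.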